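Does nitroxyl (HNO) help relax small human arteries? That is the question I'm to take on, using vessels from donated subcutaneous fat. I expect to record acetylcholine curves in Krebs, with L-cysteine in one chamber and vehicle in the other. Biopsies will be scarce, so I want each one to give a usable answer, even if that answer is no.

A "no" needs a working scavenger. In healthy rat mesenteric arteries, unlike diabetic ones, five minutes with 3 mM cysteine doesn't inhibit the HNO donor Angeli's salt in chelator-free Krebs. EDTA fixes that there, but the fix isn't established for human vessels or endogenous HNO.

I'll include EDTA, provisionally around 26 µM, and compare full Angeli's salt curves with and without 3 mM cysteine in matching tissue and buffer. Lower potency or a lower maximum counts, pointing towards HNO without proving it. I'll log any chelator-free negative lacking that control as unanswered.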